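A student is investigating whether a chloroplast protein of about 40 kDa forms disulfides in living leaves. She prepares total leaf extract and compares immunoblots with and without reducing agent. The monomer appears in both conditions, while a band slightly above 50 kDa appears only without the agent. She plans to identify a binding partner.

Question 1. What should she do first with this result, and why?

Answer 1. She should stain the membrane for total protein and overlay the antibody signal, provisionally treating a band that matches the Rubisco large subunit (RbcL) in position and shape as background. RbcL is abundant, runs at 50–55 kDa and can give more nonspecific signal without reductant. A clean reduced lane thus proves nothing about specificity in the unreduced lane. Her protein plus a thioredoxin-sized partner would run there too, so mass cannot decide.

Question 2. How can she establish whether the band contains her protein?

Answer 2. She should trap thiols by acid extraction and alkylation, then split each extract into reduced and unreduced aliquots. Trapping preserves the state in the leaf but does not identify a band. The key control is unreduced knockout extract, where persistence shows that the band is off-target. Lacking a knockout, she can try preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco. She should also check whether the monomer weakens as the band appears. No loss favors background, though forms can differ in transfer and detection. These tests matter because evidence for the RbcL effect is limited, and a real complex could comigrate. Partner searches come only after the band is shown to contain her protein.

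Question 3. What can she report meanwhile, and what would real oxidation look like?

Answer 3. She can report a band that may be nonspecific RbcL detection and was not interpreted as her protein. Disulfides remain possible. An internal one usually gives a slightly faster monomer, forming a doublet that reduction collapses. For a stromal protein, she can test whether darkness or infiltrated peroxide (about 50 mM for one hour) favors the faster form, and 5–10 mM DTT the slower. A variant lacking the cysteines should not shift. She should inspect the uncropped blot at high sensitivity for linked species, and measure abundance on reducing gels.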